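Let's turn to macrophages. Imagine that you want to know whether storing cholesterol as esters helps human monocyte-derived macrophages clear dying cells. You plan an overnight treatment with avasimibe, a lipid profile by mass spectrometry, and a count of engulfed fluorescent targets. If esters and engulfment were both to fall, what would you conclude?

You could say that the drug reduces engulfment, but naming the enzyme takes more. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase, or GCS, so the plasma membrane loses hexosylceramide and gains ceramide. Macrophages are different cells, so begin by measuring those two lipids in their plasma membranes, alongside the esters. Divide the treated hexosylceramide/ceramide ratio by the vehicle ratio, which cancels membrane recovery, and look at each lipid too.

If both lipids and GCS activity hold steady, this confound is unlikely. If ceramide alone goes up, test SOAT genetically and assay GCS, because galactosylceramide can conceal a loss of glucosylceramide.

And if hexosylceramide goes down, whatever ceramide does? Then run vehicle, avasimibe, pactimibe and eliglustat together, with pactimibe at a non-toxic dose that matches avasimibe's ester depletion. Don't substitute PDMP for eliglustat, as it has other actions. When only eliglustat impairs engulfment, favour GCS. When only pactimibe does, without disturbing sphingolipids, favour SOAT. When both do, investigate both.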